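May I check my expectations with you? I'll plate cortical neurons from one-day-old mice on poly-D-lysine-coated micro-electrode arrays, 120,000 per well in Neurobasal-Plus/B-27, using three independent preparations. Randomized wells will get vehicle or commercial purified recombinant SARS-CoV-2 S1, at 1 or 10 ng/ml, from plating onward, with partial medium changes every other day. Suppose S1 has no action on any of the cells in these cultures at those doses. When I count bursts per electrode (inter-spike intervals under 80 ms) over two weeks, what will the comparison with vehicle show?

The S1 wells should look like the vehicle wells at both doses, with no consistent difference in bursts per electrode and no dose trend. All three groups should show little bursting in the first few days, then a rise through the second week as synapses mature.

If S1 does nothing, a systematic difference would have to come from something else that differs between the wells. Randomization takes care of plating and position effects on average, and all groups share the medium changes and the 80 ms criterion. That leaves whatever comes in the vial with the protein. Could endotoxin, for instance, alter bursting? Postnatal cortical cultures contain glia that can respond to it, so I would want to work out the amount. A typical commercial specification is below 1 endotoxin unit per microgram. At 10 ng/ml, that gives less than 0.01 units per ml, or roughly 1 pg/ml, far below the nanogram-per-ml doses normally used to activate glia. Repeated feeding won't build it up much, because you remove old medium as you add new. Host-cell proteins at a few percent of the preparation would amount to a few hundred pg/ml at most, spread over many species, in medium already rich in protein. Storage buffer from a stock of around 100 µg/ml would be diluted at least ten-thousandfold. The lot would have to be grossly contaminated for any of this to shift network activity, and nothing here suggests that.

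You will still see plenty of scatter, since electrodes sample different neurons and preparations mature at different rates. Average the electrodes within each well and compare treatments within each preparation. An individual day may favour one group by chance, but across the three preparations I expect overlapping developmental curves and treated-to-vehicle ratios scattered around one.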